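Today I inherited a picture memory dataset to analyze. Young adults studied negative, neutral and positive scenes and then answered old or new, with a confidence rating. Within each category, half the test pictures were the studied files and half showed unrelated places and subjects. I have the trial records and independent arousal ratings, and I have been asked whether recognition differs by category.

Every unstudied picture here is unrelated to the studied ones, so the test has no similar lures. That settles how I should read "new."

I would worry if people had been rejecting altered versions of studied scenes. Such a rejection can come from noticing the alteration or from never retrieving the original, and I would want a separately scored "similar" option to distinguish them. These pictures have no originals to retrieve and no alterations to notice. Old/new testing suits the question.

I will calculate hits and false alarms for each participant and category, then d′ = z(hit rate) − z(false-alarm rate), applying one consistent correction for rates of zero or one. Each category gets its own false-alarm rate, because emotional scenes may invite more "old" answers regardless of memory. I will also report the response criterion and use the confidence ratings to draw ROC curves.

Then I will compare categories with a repeated-measures analysis, checking arousal before crediting valence. My conclusion will concern recognition of the scenes, as requested.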